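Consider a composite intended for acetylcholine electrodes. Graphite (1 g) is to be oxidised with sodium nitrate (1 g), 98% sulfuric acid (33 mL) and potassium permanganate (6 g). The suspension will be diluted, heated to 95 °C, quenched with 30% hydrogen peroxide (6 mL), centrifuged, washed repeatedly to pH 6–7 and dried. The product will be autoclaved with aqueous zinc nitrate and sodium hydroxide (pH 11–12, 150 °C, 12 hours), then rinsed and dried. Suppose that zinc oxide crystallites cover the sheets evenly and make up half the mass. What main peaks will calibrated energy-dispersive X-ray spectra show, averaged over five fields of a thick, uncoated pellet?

Zinc oxide on carbon sheets should give zinc, oxygen and carbon peaks. Could manganese, sulfur or nitrogen from the reagents join them? A main peak would require residues of several percent by mass. However, peroxide reduces permanganate and manganese dioxide to soluble Mn²⁺ in the acid, and repeated washing removes this along with sulfate and nitrate. The final rinse removes the nitrate added later. Any surviving traces should give, at most, small features near 2.3 keV for sulfur and 5.9 keV for manganese.

The main peaks will therefore be carbon at 0.28 keV, oxygen at 0.52 keV and zinc at 1.01 and 8.64 keV, with a weaker zinc line at 9.57 keV.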